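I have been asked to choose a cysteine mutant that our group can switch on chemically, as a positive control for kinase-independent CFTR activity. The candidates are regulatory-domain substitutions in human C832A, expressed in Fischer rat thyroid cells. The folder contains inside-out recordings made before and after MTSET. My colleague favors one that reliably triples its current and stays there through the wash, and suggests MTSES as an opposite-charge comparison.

I should patch the unaltered C832A parent before choosing anything. MTSET on the cytoplasmic face can boost that construct by a factor of two to three, phosphorylated or not. Our favorite might triple just as dependably without its added cysteine, and persistence through the wash cannot tell me what was labeled.

I will give parent and candidates at least three minutes in 1 mM ATP, then 50 µM MTSET to a plateau, checking whether more helps. After rinsing in ATP, I will add 75 nM PKA. With leak removed, I need the post-MTSET current as a multiple of baseline and as a fraction of the PKA plateau. The multiple must significantly beat the parent's, and something like ten to twenty would be plausible for a responsive site. The fraction helps when baselines are tiny.

I will drop the opposite-charge comparison, since 50 µM MTSES can largely silence the background for good. Not every lab sees the same behavior, so I will try both compounds on the parent in our rat cells.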